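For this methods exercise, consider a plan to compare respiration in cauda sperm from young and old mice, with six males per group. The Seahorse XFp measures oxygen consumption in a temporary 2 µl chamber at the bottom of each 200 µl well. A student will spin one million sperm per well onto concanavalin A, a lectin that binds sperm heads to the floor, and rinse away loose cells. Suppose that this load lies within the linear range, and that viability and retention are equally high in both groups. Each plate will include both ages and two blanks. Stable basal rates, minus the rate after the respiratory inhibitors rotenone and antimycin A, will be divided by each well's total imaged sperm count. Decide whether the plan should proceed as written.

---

Dividing by the total count assumes that the sperm I count are the sperm whose oxygen use I measure. The chamber holds only one percent of the well, so that could go badly wrong. If cells swam freely, most would escape measurement, and old sperm that swam poorly and settled might appear to respire faster.

But these cells are spun down, bound by their heads and rinsed, and retention is equally high at both ages. From what I know of this plate, the chamber covers essentially the whole floor and is about 200 µm high, while a mouse sperm is about 120 µm long. The tethered cells, including their mitochondria-bearing midpieces, therefore sit inside it. I cannot sustain that objection.

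Could the count itself mislead me? A million sperm on roughly eleven square millimetres will be crowded, so overlapping heads may be undercounted. That would inflate the absolute rate per cell. To create an age effect, though, the error would have to differ between groups, and equal loading with equal retention gives both the same crowding. I would expect it largely to cancel in the comparison. Crowding might also restrict oxygen supply, but the load is within the linear range, which argues against that.

I also wonder whether old males contribute more dead cells, which would enter the denominator without respiring. Equally high viability removes that explanation. Tethering could alter flagellar work, but both groups receive it, and I have no specific reason to expect the lectin to affect them differently. If old sperm beat less and therefore consume less oxygen, that is a real difference in basal respiration under these conditions.

The remaining sources of error are already covered. Both ages share each plate, blanks track background drift, and the inhibitors allow nonmitochondrial consumption to be subtracted. Six males per group may miss a subtle effect, but that does not bias the estimate.

I am fairly confident that this design compares like with like, and I would have the student proceed as written.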